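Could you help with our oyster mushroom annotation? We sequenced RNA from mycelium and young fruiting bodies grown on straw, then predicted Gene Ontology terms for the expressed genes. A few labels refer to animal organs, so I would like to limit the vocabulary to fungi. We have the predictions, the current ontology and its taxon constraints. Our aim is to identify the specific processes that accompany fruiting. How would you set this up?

Most people remove each prohibited term and everything beneath it, which risks losing genuine functions. In plants, some curated terms sit under, or regulate, processes marked as non-plant. Fungi may have similar conflicts, so count them in your release.

Start with experimentally supported terms from all fungi, including yeasts. Add fungus-only terms, then all ancestors, noting what brought each in. Wherever this set violates a constraint, read the underlying annotations. Retain real fungal processes, reject apparent computational calls carrying manual evidence codes, and regenerate the ancestors.

For each mushroom prediction outside the set, climb every parent path and take the most specific allowed term. An animal label may thereby yield a plausible cellular function. Store the original alongside these tentative replacements.

Finally, account for lost experimental annotations, trace leftover animal labels, and look through the exclusions for fruiting functions nobody has annotated. That last check matters because yeasts dominate the evidence. Support for this approach comes from plant examples, so use held-out experimental annotations before claiming improved accuracy.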